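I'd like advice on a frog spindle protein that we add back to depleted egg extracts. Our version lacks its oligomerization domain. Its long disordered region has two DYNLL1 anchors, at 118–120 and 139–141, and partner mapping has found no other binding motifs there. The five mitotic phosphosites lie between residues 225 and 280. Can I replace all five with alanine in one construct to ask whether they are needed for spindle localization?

Yes, make the five-site mutant. Alanines confuse this kind of test when they fall within a partner's bound segment, which for DYNLL1 should be taken to include the anchor, at least five residues upstream and a short downstream margin. Such sites need their own single and combined mutants. Your nearest site is more than eighty residues past the second anchor, so none needs holding back.

Add back mutant and parent at matched concentrations, and compare spindle signal and DYNLL1 binding as usual. Normal localization would show that these sites are dispensable for that readout.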